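Whenever a signal depends on something beyond the event you care about, some real events go unrecorded.

Cytometry users meet this with foamy virus. Common reporters light up only when the viral protein Tas is active, but most infected cells may lack that activity, probably owing to silent or faulty viral genomes. Infection then looks much rarer than it is.

Protein users meet it when reviving an inactive cathepsin B relative. The repaired enzyme can digest substrates while failing the usual inhibitor and probe tests, possibly because it binds those compounds differently. In both cases, a familiar hallmark has been made compulsory although real positives can lack it.

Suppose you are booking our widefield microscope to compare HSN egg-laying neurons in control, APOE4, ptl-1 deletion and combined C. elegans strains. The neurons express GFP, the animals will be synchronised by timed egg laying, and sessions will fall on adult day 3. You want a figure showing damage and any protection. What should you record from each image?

Damage has familiar hallmarks as well, and making them compulsory would exclude affected cells that lack them. Blebbing, beading and disappearance stand where Tas activity and probe labelling stood. They can follow dysfunction at this age, but vary for unknown reasons, so used alone they may understate injury and obscure rescue. The match is incomplete, because your marker can also err the other way: APOE4 and the deletion each dim GFP, so a surviving cell may seem lost.

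We recommend recording the axon's path over the roughly 11 µm from soma to vulval muscles. Extra right-angle turns, stretches at about 45° and anterior hooks look developmental, but become more frequent in adulthood and track dysfunction and its rescue. This evidence comes from one laboratory.

Sterilise all imaging groups with FUdR from mid-to-late L4, and bring 80–100 animals per strain. Accept both a direct ventral run and an anterior run with one ventral turn as normal. Avoid soma size, which the deletion changes by itself. Score classical signs separately and blind, using our DIC optics to confirm losses, and check both readouts against internal hatching in unsterilised siblings.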